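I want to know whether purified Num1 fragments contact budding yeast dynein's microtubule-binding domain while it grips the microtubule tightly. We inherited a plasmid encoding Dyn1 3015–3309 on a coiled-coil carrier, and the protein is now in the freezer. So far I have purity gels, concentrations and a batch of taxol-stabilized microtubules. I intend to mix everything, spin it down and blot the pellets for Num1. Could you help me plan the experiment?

The alignment of dynein's two stalk helices, called the register, sets how tightly this domain binds, and four residues can switch it. Your 3015–3309 protein behaves as the weak 89:82 register, so a blank blot could conceal a real interaction.

1. Graft Dyn1 3097–3220 onto seryl-tRNA synthetase (SRS). Place it between 23 residues of the outgoing SRS helix and 29 of the return helix, without flexible linkers.
2. Express at 16 °C and purify at pH 8.0.
3. Titrate excess polymerized tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). Expect about 1 µM. Your existing protein should bind roughly ninefold more weakly, but that estimate is loose, so measure both.
4. Check that Num1 does not pellet with microtubules alone. Then hold Num1 constant, vary the fusion, and plot pelleted Num1 against bound fusion. Include kinesin on SRS as a scaffold control. This readout comes from microscopy and needs validating for pelleting.

If Num1 might touch the stalk, use the 3019–3309 fusion (85:82), disulfide-linked through K3077C/A3250C, in non-reducing buffers.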